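RNA interference is meant to reveal what a single gene does. In fly motor neurons, however, sustained knockdown of one release protein can lower its working partners, possibly by coordinated regulation, so the defect may belong to several proteins.

Alanine substitutions are meant only to prevent phosphorylation, yet can also weaken binding at neighbouring motifs, probably by altering flanking contacts. With either method, unintended damage is easily scored as evidence for the intended target.

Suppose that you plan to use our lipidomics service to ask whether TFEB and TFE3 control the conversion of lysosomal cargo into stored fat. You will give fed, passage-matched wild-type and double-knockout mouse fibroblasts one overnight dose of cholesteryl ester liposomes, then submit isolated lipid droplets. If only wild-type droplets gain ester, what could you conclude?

Here too, an endpoint that requires several functions is being used to judge one, which will be blamed for a failure in any of them. Uptake, like the depleted partners or weakened binding, could be the unnoticed loss. You might report a processing defect in cells that had nothing to process.

Even in fed culture, these knockouts can gather less dextran and show no detectable cholesterol increase from liposomes. Other groups' findings vary, so we ask you to check delivery first.

Send washed whole-cell pellets from a dose series, including early times, vehicle controls and protein measurements. We will calculate added cholesterol per milligram of protein. Compare droplets at doses giving equal loads, or, if none do, report the processing question as unresolved.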